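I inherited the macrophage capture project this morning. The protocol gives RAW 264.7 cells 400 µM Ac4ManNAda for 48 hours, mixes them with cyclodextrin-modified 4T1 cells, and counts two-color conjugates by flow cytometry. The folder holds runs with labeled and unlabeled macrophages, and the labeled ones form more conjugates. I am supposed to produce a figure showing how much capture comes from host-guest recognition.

My two groups differ in more than their ability to bind cyclodextrin. This labeling activates RAW cells by itself: CD11b goes up, and CD86 and F-actin end up near where LPS would put them. The existing comparison would credit all of that to recognition.

The priority is therefore a plate with no cyclodextrin anywhere. I need vehicle, full reagent, and dose series of amantadine and adamantanecarboxylic acid up to 800 µM. For sugars, I'll use ManNAc at 2 mM to offset its poor uptake and Ac4ManNAc at 400 µM to cover acetylation. LPS at 100 ng/mL for 24 hours sets the scale. I'll divide CD11b, CD80, CD86 and CD206 fluorescence by vehicle. I expect the free tags to give part of the response and ManNAc none. If Ac4ManNAc is also quiet, the cage is the likely cause.

I should confirm the dose too, by following labeling and growth at 24 and 48 hours. One day may give almost no label. If MTT drops by around a third, I'll rerun it with equal cell numbers and add a death stain, since the cells may just be dividing slowly.

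I won't write "M1" yet. Griess should be negative after labeling, while phalloidin by flow should rise even without persistent pseudopodia. A later LPS challenge should raise both signals. I'll compare glucose uptake after one and 48 hours, expecting a rise only at 48.

For the figure, I'll split one labeled batch among unmodified, cyclodextrin-modified and amantadine-preblocked modified 4T1 cells. Modified minus unmodified capture is my recognition estimate. The block should erase much of it, perhaps not all, as it is reversible. A second bar will show activation, calculated as labeled minus unlabeled capture of unmodified targets. I'll also check whether amantadine pretreatment of macrophages raises capture with dose.

The basis for all this is thin, with one line and no mechanism. I'll test our stock for endotoxin and compare surface with permeabilized staining. Any move to primary cells means repeating the controls.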